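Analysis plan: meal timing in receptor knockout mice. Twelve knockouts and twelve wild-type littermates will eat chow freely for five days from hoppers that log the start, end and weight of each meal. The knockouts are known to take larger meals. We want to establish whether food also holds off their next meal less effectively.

Dividing intervals by meal size could make the knockouts look less sated simply because their meals are larger. That ratio ignores leftover food and mixes baseline waiting with food-dependent delay.

We will reconstruct gut fullness after each meal as x = max(0, √previous x − k × gap/2)² + grams, where gap is the preceding pause, starting from zero after a long pause. One shared emptying constant, k, will be chosen to predict held-out wild-type intervals. Separately for light and dark, we will fit `interval ~ x * genotype + (1 | mouse)` and compare slopes. Because support in mice is exploratory, we will check fits against moving averages.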